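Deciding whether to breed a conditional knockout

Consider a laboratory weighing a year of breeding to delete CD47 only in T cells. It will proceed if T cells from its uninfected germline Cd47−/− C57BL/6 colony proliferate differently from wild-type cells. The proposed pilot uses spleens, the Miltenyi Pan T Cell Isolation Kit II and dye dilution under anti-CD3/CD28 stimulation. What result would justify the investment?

The pilot supports breeding only if the difference belongs to T cells. Negative selection removes cells that its antibodies recognize, and immature NK cells lack the relevant markers. Germline knockouts carry more of them, and NK1.1+ cells divide more in stimulated knockout cultures. A whole-culture difference could thus lead the laboratory to target the wrong lineage.

A sound pilot measures viability, CD3, CD4, CD8, NK1.1 and CD122 in both genotypes before labeling. Each well receives the desired T-cell number divided by that preparation's CD3+ fraction. The panel is repeated at harvest, and division is assessed among CD4+ and CD8+ cells lacking NK1.1.

This removes the contaminants' signal while leaving any effect they have on their neighbors. Where carryover is considerable or uneven, the pilot should also compare kit-isolated and further-purified cells at identical T-cell inputs. Sorting for CD4 and CD8 is worth trying first, since NK1.1 depletion removes NKT cells and spares NK1.1-negative precursors.

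The laboratory should commit to breeding when the difference appears in the T-cell gate and withstands any purification that the carryover requires.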